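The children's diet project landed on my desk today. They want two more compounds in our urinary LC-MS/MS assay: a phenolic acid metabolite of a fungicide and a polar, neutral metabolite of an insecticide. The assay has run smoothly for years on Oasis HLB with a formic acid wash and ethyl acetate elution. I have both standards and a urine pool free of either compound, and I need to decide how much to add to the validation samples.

First I will run the whole panel on HLB and Bond Elut Plexa side by side, spiking triplicates before and after extraction and taking the before/after area ratio as recovery. Our good track record cannot vouch for newcomers. With this wash and eluent, HLB might return only a tenth of the phenolic acid where Plexa returns nearly everything, and the neutral could go the opposite way. Those expectations are only loosely established, so my measurements will decide. I will fix the amounts once the sorbent is settled, since adding extra standard does nothing for the children's samples.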